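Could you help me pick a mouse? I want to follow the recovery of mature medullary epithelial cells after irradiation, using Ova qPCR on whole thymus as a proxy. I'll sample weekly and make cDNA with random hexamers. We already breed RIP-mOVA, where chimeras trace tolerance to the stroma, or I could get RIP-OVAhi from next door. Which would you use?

You would be attributing a pooled signal to one minor component. Whatever else feeds that signal makes the component look more abundant. Magnetic resonance scans overstate fat in germ-free mice for this sort of reason, by counting some gut contents as fat.

Your hexamers will copy Ova RNA from any cell and from either strand. If other cells contribute, their return could pass for epithelial recovery. The chimeras can't reassure you, since they identify the cells needed for tolerance and don't tell you which contain RNA.

I'd go next door. RIP-OVAhi gives thymic Ova signal only in mature medullary epithelial cells. RIP-mOVA, despite the same promoter, gives it in multiple antigen-presenting subsets, including dendritic cells, possibly through antisense transcription. First confirm restriction in sorted populations from your own irradiated mice, with nontransgenic negatives. Save some RNA, and if other subsets amplify, reverse transcribe it with the reverse primer alone for sense and the forward primer alone for antisense, alongside a no-primer control.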